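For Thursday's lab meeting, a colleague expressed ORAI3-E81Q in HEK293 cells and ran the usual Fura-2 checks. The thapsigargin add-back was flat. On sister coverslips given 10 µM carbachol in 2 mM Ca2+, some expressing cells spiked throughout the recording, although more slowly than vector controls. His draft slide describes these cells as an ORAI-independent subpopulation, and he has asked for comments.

Traces like these probably arise when a pore mutant leaves a trickle of influx that Fura-2 misses but that still replenishes stores between spikes. His flat add-back therefore cannot establish complete block. Nor can he assume it from other systems, since even one mutant, ORAI1-E106Q, may spare oscillations in HEK293 cells yet largely stop them in HSG cells. He should repeat the carbachol recording alongside ORAI triple knockouts and treat the mutant cells with 5 µM Gd3+. If that silences them like the knockouts, the slide should say that inhibition was probably incomplete.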